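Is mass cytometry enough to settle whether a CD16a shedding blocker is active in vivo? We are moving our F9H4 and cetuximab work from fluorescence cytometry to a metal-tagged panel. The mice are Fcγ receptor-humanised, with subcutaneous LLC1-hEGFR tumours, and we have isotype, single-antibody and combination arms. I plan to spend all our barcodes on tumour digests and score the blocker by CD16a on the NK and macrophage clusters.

Save some barcodes for blood. Metal tags still report surface receptor, which depends on synthesis, internalisation, cleavage and the cells present. Extra channels describe those cells better, but they do not measure cleavage.

With your antibodies and model, the combination lowers CD16a on tumour NK cells and macrophages even though it inhibits growth. Meanwhile, F9H4 prevents the loss that cetuximab causes on blood NK cells. Your plan would therefore score an active blocker as a failure. The tumour loss might involve internalisation or cytokines, or it might still be shedding, from incomplete occupancy or during digestion.

Take blood and tumour from each mouse in every arm. Check that your metal-tagged CD16 clone does not compete with F9H4. Gate live CD3ε-negative, NK1.1-positive, CD49b-positive leukocytes, and calculate the CD16a-positive percentage separately for each tissue. In blood, confirm that cetuximab falls below isotype, then ask whether the combination prevents this.

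Score systemic activity from that rescue and efficacy from tumour growth, and use the tumour clusters to describe receptor display.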